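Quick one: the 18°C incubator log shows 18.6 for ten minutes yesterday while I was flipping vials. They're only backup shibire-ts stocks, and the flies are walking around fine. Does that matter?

No, that doesn't matter. Shibire-ts flies only become paralysed at around 27 to 29°C, so 18.6°C is comfortably permissive, and a brief rise like that is normal with the door open. Carry on with your usual flipping schedule.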